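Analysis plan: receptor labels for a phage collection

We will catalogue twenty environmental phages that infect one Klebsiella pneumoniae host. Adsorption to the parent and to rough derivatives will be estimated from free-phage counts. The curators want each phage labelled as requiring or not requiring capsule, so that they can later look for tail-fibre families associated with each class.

No label will rest on a single rough mutant, since misclassification would carry through to every tail-fibre association. In host K7, rough ΔwcaJ cells retain large polysaccharide and adsorb most GH-K3 within an hour, while rough ΔGT-2 cells adsorb little. Because laboratories obtain differing results, we will verify the behaviour of our host.

Each phage will be tested on at least two distinct capsule mutants at 10 and 60 minutes, using 2 × 10⁹ CFU/ml, a multiplicity of 0.01 and 37°C. Parent samples will precede progeny release. Adsorption will equal 1 − P/C, where P is the free titre and C is the time-matched cell-free titre.

For every mutant that binds, purified polysaccharide will be compared with the parent's for size on an alcian-blue-stained 12% SDS-PAGE gel. Large polymer, whose role in binding is unproven, will prompt a capsule-specific depolymerase test as the first follow-up.

Phages that bind the parent but remain at background on the mutants throughout will be labelled capsule-dependent. Those binding chemically verified capsule-free cells will be labelled capsule-independent. We will mark the rest unresolved and exclude them from the association analysis.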